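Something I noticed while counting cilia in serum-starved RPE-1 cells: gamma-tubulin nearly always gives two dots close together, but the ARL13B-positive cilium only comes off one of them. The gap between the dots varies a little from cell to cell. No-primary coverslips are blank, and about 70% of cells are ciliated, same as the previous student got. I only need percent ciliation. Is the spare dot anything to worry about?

No, that is exactly what you should see. The two gamma-tubulin dots mark the mother and daughter centrioles of a G0/G1 cell. Only the mother has the distal appendages needed to dock to membrane and build a cilium, so the spare dot is the daughter. They are flexibly tethered, which is why the gap varies, and 70% ciliation is typical for starved RPE-1 cells.

Carry on scoring cells with an ARL13B-positive cilium extending from either dot, and divide by the total number of cells, counted by nuclei. Around 100 to 200 cells per condition in each of three independent experiments is usual. Choose fields in the DNA channel to avoid bias, and focus through each cell before calling it negative, since a cilium pointing upward can look like a dot.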